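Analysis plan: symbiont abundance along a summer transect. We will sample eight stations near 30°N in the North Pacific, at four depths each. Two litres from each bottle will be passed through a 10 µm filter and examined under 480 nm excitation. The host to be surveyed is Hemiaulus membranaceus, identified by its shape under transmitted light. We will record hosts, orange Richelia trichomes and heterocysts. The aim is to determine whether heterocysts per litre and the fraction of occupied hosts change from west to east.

A hasty analysis might see the name Hemiaulus and wrongly dismiss these counts as underestimates. That concern comes from informal observations of H. hauckii in North Pacific summer blooms. Its symbiont can fluoresce red and be invisible on filters, so that hosts look empty although nearly all are occupied. Finding that form requires gently crushing live cells on glass and looking for trichomes with heterocysts of any colour.

Our host is H. membranaceus, whose Richelia fluoresces orange and is counted correctly on filters. Direct counts also retain the depth and volume information that our question needs.

For each bottle, we will scan the whole filter and divide the heterocyst total by the two litres filtered. Prevalence will be the number of hosts containing a trichome divided by the number examined, and both numbers will be reported. We will compare stations at matching depths. If a filter shows no symbionts, we will report none detected in that volume, applying the statement to this species only. The survey will proceed with direct filter counts.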